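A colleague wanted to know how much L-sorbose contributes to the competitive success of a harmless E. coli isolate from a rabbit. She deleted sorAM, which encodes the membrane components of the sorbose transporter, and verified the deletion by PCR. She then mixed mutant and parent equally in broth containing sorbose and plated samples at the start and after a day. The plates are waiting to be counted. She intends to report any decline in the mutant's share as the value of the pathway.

The counts could understate that value, because this mutant may still eat sorbose. Phosphotransferase transporters overlap in specificity, so another may supply the enzymes she left intact. PCR cannot exclude this.

She should delete sorE in frame. It encodes sorbose-1-phosphate reductase, the first dedicated enzyme after uptake, and has no likely substitute. The next enzyme, SorD, has a counterpart in sorbitol metabolism. Support for this choice comes from one strain, so she should incubate washed mutant cells with only sorbose for about 72 hours, beside parent and no-carbon controls. She should also confirm normal glucose growth and rescue by complementation.

The new block may make sorbose inhibitory, possibly through trapped sugar phosphate. To measure this separately, she should divide the area under each strain's broth growth curve with sorbose by the area without. Beyond replicate variation, a mutant value above one suggests continued use, and one below indicates inhibition.

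She can then repeat the competition with and without sorbose. If lowering the concentration cannot remove inhibition, the disadvantage reflects lost nutrition and sensitivity combined.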